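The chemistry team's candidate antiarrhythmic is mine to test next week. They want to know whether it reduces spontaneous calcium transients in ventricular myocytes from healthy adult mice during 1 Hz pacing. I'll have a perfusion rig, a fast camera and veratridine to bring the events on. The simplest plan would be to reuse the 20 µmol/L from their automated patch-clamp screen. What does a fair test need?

I need cells that misbehave but can still be rescued. In intact, paced mouse myocytes, 20 nmol/L veratridine, a thousandth of the screening dose, brings on extra transients within minutes. Going higher appears to cause irreversible calcium overload, so I could wrongly dismiss a good candidate.

I'll start at 20 nmol/L. Before considering the screening dose, I'll run both doses and vehicle in a few separate cells from the same isolations for the experiment's full length, tallying unpaced events and hypercontracture. The candidate gets tested where events persist above vehicle and cells survive.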